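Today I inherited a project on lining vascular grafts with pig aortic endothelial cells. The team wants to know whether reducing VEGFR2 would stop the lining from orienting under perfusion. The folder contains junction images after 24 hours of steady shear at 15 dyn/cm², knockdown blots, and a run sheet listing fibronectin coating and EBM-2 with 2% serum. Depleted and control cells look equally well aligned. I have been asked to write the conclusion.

The EBM-2 on the run sheet catches my eye. In that base with 2% serum, HUVECs align and elongate despite VEGFR2 knockdown, although flow still phosphorylates the receptor. In M199 they need it, whether or not supplements are present. The evidence is slim even for HUVECs and does not establish anything for pig aortic cells, so I have to check directly.

I will split control and depleted cells from each animal between the two bases, keep serum at 2%, switch four hours before flow, and repeat the same shear exposure. I will add Tie-2 knockdown, which impairs HUVECs in both media, while remembering that it also needs validating here.

For each channel, I need ellipses from over 500 VE-cadherin outlines in at least five fields. I will calculate long axis over short axis, count parallel and perpendicular fractions separately, and test the medium-by-knockdown interaction.

For now, I can write only that alignment appeared to survive knockdown in low-serum EBM-2. Even the new experiment will not tell me what an implanted graft requires.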